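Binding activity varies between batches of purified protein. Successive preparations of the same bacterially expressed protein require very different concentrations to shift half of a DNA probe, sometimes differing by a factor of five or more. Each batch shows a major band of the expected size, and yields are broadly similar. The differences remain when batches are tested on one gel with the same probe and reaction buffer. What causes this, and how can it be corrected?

Most likely, the batches contain different fractions of active protein, which SDS-PAGE cannot show. Compare your best and worst batches for these causes, in order:

1. Bacterial nucleic acid, often RNA, may occupy the binding site. An A260/A280 above about 0.7, rather than 0.6, points to this. Test whether RNase pretreatment rescues the poor batch, alongside mock-treated, protein-only and RNase-plus-probe controls. RNase can leave RNA bound or precipitate the protein, so check both before trusting a failed rescue. Add a 1 M NaCl wash during affinity purification, followed by a heparin column. If RNA persists, try anion exchange or on-column urea washes with refolding.
2. Some protein may be misfolded or aggregated. Look for losses after a hard spin or a void peak on gel filtration. Express at 18 °C, collect the correctly sized peak and flash-freeze single-use aliquots in 10% glycerol.
3. Cysteines may have oxidised, or a cofactor may be missing. Try rescuing the poor batch with 5 mM fresh DTT, plus 10 µM zinc if it is a zinc protein. If that works, include them throughout purification.
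4. Concentrations may be wrong, or the protein slightly clipped. Run equal nominal amounts beside BSA standards and check intact mass. Clipping calls for protease inhibitors and faster, colder handling.

Then measure each batch's active fraction by titrating protein into DNA held at least tenfold above the Kd. The breakpoint gives the active concentration, provided you know the stoichiometry. If corrected affinities agree, use active concentrations from now on and keep a good batch as a reference. If they still differ, check for salt carried over from the protein stocks.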